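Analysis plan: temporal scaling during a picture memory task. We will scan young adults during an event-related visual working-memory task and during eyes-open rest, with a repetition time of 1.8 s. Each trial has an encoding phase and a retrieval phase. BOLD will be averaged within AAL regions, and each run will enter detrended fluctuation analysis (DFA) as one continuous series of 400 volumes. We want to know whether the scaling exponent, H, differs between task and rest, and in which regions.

Task-rest comparisons in this kind of experiment go wrong when short, phase-locked pieces of the task run are joined into a new series and compared with an uncut recording. Joining generally raises H above that of the intact task run, so the difference partly reflects processing. Here both task and rest enter the analysis as continuous runs. No joins are made, and the standard comparison applies.

The analysis will proceed as follows.

1. For every participant and run, we will average the preprocessed BOLD signal over the voxels of each AAL region.
2. We will subtract the mean of each regional series and take its cumulative sum to form the profile.
3. For each window length s, we will divide the profile into nonoverlapping windows, once from the beginning and once from the end, so that leftover points are used.
4. We will fit a quadratic within each window and compute the mean squared residual. The fluctuation function, F(s), is the square root of the average of these values over all windows.
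5. We will average F(s) across sessions for each region and condition. H is the slope of log F(s) against log s, fitted over the same window lengths for task and rest.
6. We will model H with condition as a fixed effect and region as a random effect, which gives the overall task-rest difference.
7. We will plot the difference region by region, since the question also asks where the conditions differ and local effects can be much larger than the global one.

The primary result will be H for the intact task run minus H for the intact rest run, reported for the whole brain and for each region.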